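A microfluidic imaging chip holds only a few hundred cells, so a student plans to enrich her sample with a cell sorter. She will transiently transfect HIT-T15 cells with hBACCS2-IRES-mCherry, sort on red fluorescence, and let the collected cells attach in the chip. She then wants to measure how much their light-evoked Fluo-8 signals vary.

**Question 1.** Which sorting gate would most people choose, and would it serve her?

**Answer.** Most would collect the brightest fraction, which here enriches for weaker responders. HIT-T15 responses decline with increasing hBACCS2, and in high expressers the stock of usable Orai limits Ca²⁺ entry.

**Question 2.** What change would help most?

**Answer.** She should express human ORAI1, matching the human actuator, from the same transcript, using hBACCS2-IRES-ORAI1-IRES-mCherry. STIM1 then has more channel to open, and many cells respond throughout the range of expression.

**Question 3.** How should she collect her data and set the gate?

**Answer.** She should first collect the whole mCherry-positive population. Between 24 and 36 h after transfection, she loads 2.5 μM Fluo-8/AM in the dark and fills the chip with room-temperature Ringer's containing 2 mM CaCl₂. She excites at 488 nm and 0.2 Hz and scores ΔF/F at 100 s. Cells with high resting Ca²⁺ or off-scale responses are counted and omitted, while nonresponders remain part of the variation. For subsequent sorts, she sets the gate to cover the expression levels that responded well in this recording.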